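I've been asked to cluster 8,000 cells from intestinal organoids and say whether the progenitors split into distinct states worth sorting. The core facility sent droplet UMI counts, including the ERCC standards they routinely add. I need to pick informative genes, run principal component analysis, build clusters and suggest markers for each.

A rushed clustering could merge real states because their markers fell below an ERCC-fitted noise curve. Spike-ins can be far noisier in droplets than cellular transcripts, which are close to Poisson after allowing for depth.

I'll therefore keep only endogenous counts k_i, with totals N_i across n cells, and calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Genes with V/M furthest above the Poisson value of 1 will feed my components. Since other groups' findings are inconsistent, I'll first see whether my weak genes sit near 1.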